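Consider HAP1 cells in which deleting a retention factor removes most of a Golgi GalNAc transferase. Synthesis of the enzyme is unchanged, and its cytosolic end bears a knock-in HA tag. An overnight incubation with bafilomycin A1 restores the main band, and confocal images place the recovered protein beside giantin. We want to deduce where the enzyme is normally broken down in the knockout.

Concluding that it never reaches lysosomes would confuse the drug's effect with normal transport. Let J be the delivery rate, k the digestion rate constant and L the intact lysosomal pool. In a simple model,

dL/dt = J − kL, so at steady state L = J/k.

First, a large k makes L tiny despite substantial delivery. Staining may then fail, although digestion can leave tagged stubs detectable by blotting.

Second, bafilomycin lowers k but apparently can also lower J by blocking Golgi exit. L may stay small while the Golgi fills. This reduction in J is inferred from location and is not universal.

We therefore need to reduce k while sparing J. Treat wild-type and knockout cells with E64d, leupeptin and pepstatin A for 24 hours, alongside untreated cultures, all without bafilomycin. Isolate lysosomes, confirm their purity, and blot for full-length HA signal and fragments. For each genotype, calculate

Δ = (intact HA/LAMP1 with inhibitors) − (intact HA/LAMP1 untreated).

A larger knockout Δ, especially with stubs in untreated fractions, supports increased delivery. A Δ near zero is indecisive because inhibition may be incomplete.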